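Enzyme sequencing is meant to tell you which sugar ends a chain. You add an enzyme that removes galactose, and see whether a chromatographic peak moves. But some zebrafish egg chains end in galactose on galactose, which the bovine testis enzyme leaves alone. Your control works, your peak stays put, and you record an absence. Success on one form has certified only that form.

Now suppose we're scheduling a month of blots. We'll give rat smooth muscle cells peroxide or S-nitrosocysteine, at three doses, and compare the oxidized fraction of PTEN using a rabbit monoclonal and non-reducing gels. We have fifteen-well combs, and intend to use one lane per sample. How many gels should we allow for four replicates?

Before counting lanes, ask whether one reagent can see everything we're comparing, because what it can't recognise will be scored as zero. Our antibody is the enzyme, the peroxide product is the ordinary chain, and the S-nitrosocysteine product is the capped one. It can be poorly detected, probably because the epitope is masked, so we'd underrate that oxidant four times over.

We need to measure loss of the reduced band against total protein, and that needs three lanes per lysate: vehicle, 20 mM DTT and 20 mM ascorbate, incubated for 30 minutes at 25°C. Three doses plus an untreated control fill twelve lanes, so allow eight gels. Keep matched aliquots together, and look for the S-nitrosocysteine signal to return with DTT but not ascorbate, which supports a disulfide.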